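A test that asks for more than the activity I care about will miss some real activity. I've been reading how this affects phages, the viruses of bacteria. A visible plaque takes repeated rounds of infection spreading through agar. A phage can reproduce in a strain without managing that, so plaque scoring overlooks hosts that are revealed by counting progeny in broth.

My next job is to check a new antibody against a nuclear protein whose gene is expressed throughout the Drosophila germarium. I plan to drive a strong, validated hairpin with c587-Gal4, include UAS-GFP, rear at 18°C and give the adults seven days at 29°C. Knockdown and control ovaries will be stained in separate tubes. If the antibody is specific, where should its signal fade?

I'm tempted to answer "wherever it's green", but that makes one product of Gal4 vouch for another with a different threshold. Cells that clear only the lower threshold would look untouched. Visible GFP is my plaque, and silencing is the reproduction that can go on without it. I would predict too little fading, then blame any loss in dark cells on a badly stained tube and discard a good result.

The phages can't tell me which cells to watch. That is a known peculiarity of c587: its knockdown reaches GFP-negative cap cells, even with rearing at 18°C. Weak Gal4 activity probably suffices, and larval knockdown may contribute. I therefore expect strong loss in escort cells, loss in early follicle cells, and reduced or undetectable signal in cap cells. I'll compare each type with its counterpart in controls, repeat with an independent hairpin, and judge staining quality by the germ cells, which should keep their signal.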